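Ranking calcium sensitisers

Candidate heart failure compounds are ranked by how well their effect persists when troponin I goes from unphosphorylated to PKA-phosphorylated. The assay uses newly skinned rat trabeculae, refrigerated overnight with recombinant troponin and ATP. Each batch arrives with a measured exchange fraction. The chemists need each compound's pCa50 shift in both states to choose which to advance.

1. Finish exchange first. Tissue kinases probably add phosphate overnight, making your two states misleadingly similar.
2. Clear ATP with rigor buffer, then change to EGTA-free buffer with 1 mM MnCl₂, since EGTA captures manganese.
3. Reset the baseline with lambda phosphatase at 3,000 units/mL for an hour at room temperature. Other myofilament proteins also lose phosphate.
4. Rinse in relaxing solution three times, ten minutes each, and test compounds straight away, before phosphate returns. Repeat after PKA.
5. Blot companion trabeculae using Phos-tag, aiming below 0.1 mol Pi/mol at baseline, because validation is limited.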